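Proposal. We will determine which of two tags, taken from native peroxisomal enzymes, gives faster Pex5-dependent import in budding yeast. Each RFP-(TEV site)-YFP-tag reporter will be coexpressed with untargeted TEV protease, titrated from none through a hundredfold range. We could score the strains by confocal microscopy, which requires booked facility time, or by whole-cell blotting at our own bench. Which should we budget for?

Review. A badly chosen protease dose could swamp the comparison, but your titration covers that. What separates the options is that one pools material from both sides of a membrane. Pooling is harmless if the reaction is confined to one side, but a route that admits folded proteins can let an enzyme slip through on its substrate.

Peroxisomal import is such a route, and TEV protease probably uses it. Reporter cleaved after entry would be counted as too slow to escape, so the blot could declare a draw when one tag delivers ten times as much before cleavage.

Budget for microscopy, and specify that you will quantify RFP, the half that loses the tag. It reaches peroxisomes only when import precedes the cut. Pick one protease level that leaves measurable cytosolic and punctate RFP with both tags, and define peroxisomes from the YFP channel. Report the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness in identically grown cultures, and take forward the tag for which it is higher.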